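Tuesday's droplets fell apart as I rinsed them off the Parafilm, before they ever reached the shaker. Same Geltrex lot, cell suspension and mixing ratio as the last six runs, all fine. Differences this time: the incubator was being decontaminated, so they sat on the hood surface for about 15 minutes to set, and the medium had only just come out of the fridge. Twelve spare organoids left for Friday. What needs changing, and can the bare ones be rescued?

The Geltrex almost certainly hadn't set. Fifteen minutes at room temperature is too little, and cold medium softens it further. The bare organoids should be recoverable if they're intact.

1. Keep them in warm medium and re-embed today if possible, using a wide-bore tip. Add fresh cell suspension, since the original cells probably washed away.
2. Remove carryover medium, which weakens the gel.
3. Set the droplets for 20 to 30 minutes at 37 °C in a covered, humidified dish, borrowing an incubator if necessary.
4. Float them off gently with 37 °C medium, then keep your usual static period.

On Friday, rinse one blank droplet before committing the twelve spares. If it collapses, set another for longer or thaw a fresh aliquot on ice. Track the rescued organoids separately.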